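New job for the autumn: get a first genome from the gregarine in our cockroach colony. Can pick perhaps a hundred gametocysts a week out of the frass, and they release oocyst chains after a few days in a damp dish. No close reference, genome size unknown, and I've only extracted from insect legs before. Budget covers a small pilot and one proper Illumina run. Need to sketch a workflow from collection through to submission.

I'd sequence cleaned oocysts with a low-input Illumina library, using the pilot to check purity and genome size.

- Rinse gametocysts through several sterile washes and let them dehisce away from frass. Harvest the chains and bank them frozen for four to six weeks.
- Photograph and sequence 18S from several individual gametocysts' chains, since colonies can carry multiple species.
- Practise on a spare batch. Try 0.5% hypochlorite for five minutes, wash, then beat with 0.5 mm glass beads in 30-second bursts until microscopy shows breakage. Follow with proteinase K and a micro column.
- Quantify by Qubit, aiming for 10 ng or more, though 1 ng is workable. Include a blank, and reserve whole-genome amplification for failure, as it skews coverage.
- Pilot 2 to 5 million 150 bp read pairs. Check contamination and duplication, and estimate size from k-mers if depth allows. If it's mostly bacteria or cockroach, improve the cleaning first.
- Sequence the same library to 60 to 100×. Without a size estimate, 50 million pairs allows for 100 Mb and some contamination.
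- Assemble with SPAdes, screen with BlobToolKit and assess with BUSCO. Expect modest scores and keep no-hit contigs, because gregarines are very divergent.
- Submit reads and assembly to ENA or NCBI under one project.

Freeze some gut trophozoites at −80°C too, as RNA would greatly help later annotation.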